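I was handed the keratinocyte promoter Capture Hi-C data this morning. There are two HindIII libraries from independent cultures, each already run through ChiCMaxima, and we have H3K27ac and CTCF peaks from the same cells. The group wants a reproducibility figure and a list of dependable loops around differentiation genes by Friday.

A quick join on bait and fragment would probably give me under 10% agreement, and I might wrongly condemn two good libraries. Sampling is so sparse that the same peak can land several fragments away. GOTHiC might bring exact agreement near half, but that would not establish better loops.

What I really need is distances. With trans and bait-to-bait pairs removed, I'll find each call's nearest neighbor for the same bait in the other culture and plot the gaps. I'll start with a 20 kb cutoff, adjust it to that plot, and keep calls supported in both cultures. My report will give exact and tolerant matches as fractions of each culture's calls.

Not every lab sees the same benefit, so I should test it here. I'll overlay quantile-normalized, smoothed profiles. Under each matching rule, I'll also divide the fraction of other ends overlapping H3K27ac or CTCF by that fraction among all mappable non-bait fragments.

I must warn everyone that a 20 kb match cannot name a particular enhancer.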